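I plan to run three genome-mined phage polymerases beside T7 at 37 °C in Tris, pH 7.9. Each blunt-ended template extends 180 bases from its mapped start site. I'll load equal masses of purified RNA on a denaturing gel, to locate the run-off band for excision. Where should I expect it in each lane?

**Best answer:** People often worry about spurious long products from 3′ overhangs, but your templates are blunt.

Using one buffer for different enzymes can underrate those that prefer another, as when an acid-loving plant-wall enzyme seems inert in neutral saline. Indeed, mined polymerases can peak near pH 6.5 and yield two- to sixfold less in T7 buffer. But that changes your conclusion only if you're judging amounts. You're asking about run-off length, which is set by the distance from the start site to the template's end.

Expect the band at about 180 nucleotides in every lane, even from an enzyme working below its best. Keep your buffer, heat the samples in formamide loading dye, run them beside an RNA ladder, and cut at that position.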